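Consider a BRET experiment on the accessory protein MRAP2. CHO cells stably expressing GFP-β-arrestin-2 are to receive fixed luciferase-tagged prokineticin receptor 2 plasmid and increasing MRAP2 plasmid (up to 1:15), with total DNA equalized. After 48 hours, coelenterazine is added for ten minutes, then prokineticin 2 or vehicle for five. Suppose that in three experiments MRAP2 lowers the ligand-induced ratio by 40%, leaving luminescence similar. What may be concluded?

Energy passes from luciferase to GFP only when the two lie within roughly ten nanometres. The rise in the emission ratio over vehicle therefore reports arrestin arriving at the activated receptor, and its size also depends on the supply of donor and acceptor.

Could MRAP2 plasmid simply have depleted the acceptor? Arrestin is usually in excess in such assays, so its level would have to fall substantially to remove 40% of the response. Here it comes from a stable transgene in the same cell population, and every well receives equal DNA. Competition for expression machinery should also affect the cotransfected receptor, yet luminescence is steady. Acceptor loss is thus an unlikely explanation.

We may conclude that MRAP2 reduces prokineticin 2-induced recruitment of β-arrestin-2 to the receptor, lowering the BRET response by about 40% at five minutes without reducing total receptor expression. Whether it does so by leaving fewer receptors at the surface or by weakening their activation or coupling to arrestin is the next question.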